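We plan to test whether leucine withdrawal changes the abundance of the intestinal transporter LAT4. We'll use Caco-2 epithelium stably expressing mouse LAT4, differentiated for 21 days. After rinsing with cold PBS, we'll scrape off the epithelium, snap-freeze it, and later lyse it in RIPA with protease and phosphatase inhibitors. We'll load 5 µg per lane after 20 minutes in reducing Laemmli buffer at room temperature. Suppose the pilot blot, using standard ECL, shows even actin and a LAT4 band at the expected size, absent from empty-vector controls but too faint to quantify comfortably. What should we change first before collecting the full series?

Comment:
Our band runs at the expected size and is missing from empty-vector cells, so we have good reason to believe the antibody recognises mouse LAT4. Even actin argues against erratic loading, although it says little about how well we recover a membrane protein. The question is whether we are losing LAT4 somewhere or just putting very little on the gel.

A transporter with twelve membrane spans can aggregate when boiled, but our samples sit in Laemmli at room temperature, which already avoids that. Heating them could easily weaken the band. Extraction deserves a thought too, because Caco-2 cells at 21 days have a dense brush border with detergent-resistant material. LAT4 is mainly basolateral, however, and RIPA ordinarily dissolves such transporters adequately. With cold rinsing, snap-freezing and inhibitors, and no smear or smaller fragments noted, we have nothing pointing towards a new lysis method.

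Expression might have declined during three weeks of differentiation, as sometimes happens with stable transgenes. Even so, the protein is detectable in the state we want to study. Harvesting earlier would change the epithelium, and driving expression harder could obscure the regulation we hope to see. Neither is justified by one faint but specific band.

That leaves the amount loaded. Five micrograms is plenty for actin but light for a transporter in whole-cell lysate, and an ordinary lane will take several times as much. A more sensitive substrate would also brighten the band, but more protein uses what we already have and should improve signal over membrane background. We need that margin because leucine withdrawal may lower LAT4 further. The only real cost is that actin could saturate before LAT4 does.

We'll raise the load to about 20 µg and keep the preparation as it is. One blot of the remaining pilot lysate at 10, 20 and 30 µg will show whether both signals still rise proportionally around that load. We are fairly sure this will be enough to start the series.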